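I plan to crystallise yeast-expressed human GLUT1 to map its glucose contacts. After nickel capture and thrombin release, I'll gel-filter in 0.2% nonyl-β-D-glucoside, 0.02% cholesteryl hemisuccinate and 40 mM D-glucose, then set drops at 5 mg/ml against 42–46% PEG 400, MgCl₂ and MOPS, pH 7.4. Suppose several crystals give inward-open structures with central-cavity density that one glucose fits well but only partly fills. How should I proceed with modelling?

The unfilled density matters because nonyl glucoside has a glucose headgroup that can make much the same contacts as free sugar. At 0.2%, it is about 6.5 mM. Your sixfold glucose excess won't reliably displace it, since glucose binds only with millimolar affinity and the nonyl chain can add hydrophobic contacts in the inward-open cavity. Bound detergent is therefore the likelier explanation.

Calculate omit maps and look for continuous density extending from the anomeric oxygen, then compare refinements with detergent and with glucose plus water or PEG. If the extension is continuous, model nonyl glucoside and report a detergent complex whose headgroup suggests how glucose binds. Otherwise, leave the ligand's identity provisional.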